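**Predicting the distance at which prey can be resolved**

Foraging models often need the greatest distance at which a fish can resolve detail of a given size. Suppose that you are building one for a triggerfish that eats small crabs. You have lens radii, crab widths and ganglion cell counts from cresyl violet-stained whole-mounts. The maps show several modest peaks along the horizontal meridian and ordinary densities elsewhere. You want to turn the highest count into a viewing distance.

Validate the peak first, because the distance scales with its square root. Thick vitreous can cling hardest along the central meridian, weakening the stain where cells are densest. A continuous streak then looks patchy, and a peak two to three times too low shortens the predicted distance by roughly 30 to 40 percent. Peripheral counts can remain normal, and finer sampling cannot recover unstained cells.

Compare meridian and periphery under the microscope. Truly sparse regions contain dark, widely spaced cells, whereas faint regions are missing data. If faintness overlaps the streak, prepare another retina, clearing the vitreous without scraping the cell layer. The size of the loss is inferred from limited evidence, so check it against your clean preparation. Accept separate peaks if they recur with even staining.

Then resample the peak at half the grid size to obtain D in cells/mm². Take f as 2.55 times the lens radius in millimetres, and a = arctan(1/f) in degrees. Acuity is √D/(2a) cycles/degree. Detail with period w is resolvable to about 57.3 × w × acuity, although behavioural performance is usually poorer.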